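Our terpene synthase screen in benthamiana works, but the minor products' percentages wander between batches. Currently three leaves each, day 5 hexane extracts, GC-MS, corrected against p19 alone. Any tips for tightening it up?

My best bet is that expression varies between batches, pushing minor peaks towards the quantification limit. Plot their percentages against total product in your existing runs: scatter at low yield supports this.

1. Concentrate weak samples by extracting more tissue per volume, use SIM with fixed integration settings, and quantify only above ten times noise.
2. Use p19 to flag interfering peaks rather than subtracting it, which adds noise.
3. Use five or six plants, pooling matched leaves within each, and include a reference synthase every batch.
4. Harvest at the same hour, add an internal standard and avoid evaporating extracts.
5. If reinjecting one extract also gives drifting ratios, change the liner and lower the inlet temperature, since some terpenes rearrange.

If variation persists, measure ratios with purified enzyme to remove host metabolism.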